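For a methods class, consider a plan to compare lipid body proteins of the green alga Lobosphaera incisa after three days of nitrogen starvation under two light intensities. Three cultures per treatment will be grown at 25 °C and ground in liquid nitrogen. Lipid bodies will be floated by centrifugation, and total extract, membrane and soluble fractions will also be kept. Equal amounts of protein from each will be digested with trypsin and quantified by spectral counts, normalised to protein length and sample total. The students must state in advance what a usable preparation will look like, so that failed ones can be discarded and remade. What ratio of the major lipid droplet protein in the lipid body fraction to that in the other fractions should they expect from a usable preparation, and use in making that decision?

The tempting answer is a large enrichment, perhaps tenfold, because the major lipid droplet protein coats the organelle being purified. Whether a good preparation must show this depends on the measurement and the handling.

With equal protein loading and normalisation to sample total, the ratio compares shares of protein. If lipid bodies hold 2% of cell protein, perfect purification gives at most 100/2 = 50-fold enrichment over total extract. If they hold 20%, the ceiling is 100/20 = 5-fold. These figures are only illustrative, but the true share is unknown, and nitrogen starvation both builds lipid bodies and depletes other proteins. Light intensity may shift it further, so one cutoff could reject sound preparations preferentially from one treatment.

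Length normalisation is harmless, since it cancels for the same protein. Spectral counting is less so, because it tends to saturate for abundant proteins and compress ratios, while low counts in the soluble fraction make an unstable denominator.

Grinding in liquid nitrogen limits proteolysis, but it may also fracture lipid bodies in these oil-packed cells. Coat fragments, and droplets trapped with chloroplast or endoplasmic reticulum membranes, could then sediment, while tiny droplets could remain in the soluble fraction. The marker could therefore be abundant everywhere even when the floated layer is clean. Remaking the preparation would probably reproduce that pattern.

Conversely, high enrichment would not prove purity, since a layer rich in the marker can still carry thylakoids. Three replicates resolve neither problem, because both would affect every replicate.

The students should therefore set no ratio as a discard rule. They should expect the protein to be among the most abundant in the lipid body fraction and probably enriched, but possibly only modestly, with substantial amounts elsewhere. Confidence is high that these facts support no numerical cutoff, and only moderate about the enrichment itself.

A usable preparation should instead be defined in advance by two checks applied identically to both treatments: Nile red microscopy should show droplets with few cells or chloroplast fragments, and thylakoid and soluble markers should be depleted relative to total extract. The ratio should be reported as a result.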